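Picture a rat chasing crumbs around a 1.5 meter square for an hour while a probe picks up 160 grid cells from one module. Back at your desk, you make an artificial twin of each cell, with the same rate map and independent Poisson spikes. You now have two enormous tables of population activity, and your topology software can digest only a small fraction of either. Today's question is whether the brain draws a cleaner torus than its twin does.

Sample each table twice, taking the 15,000 most active movement vectors and 15,000 random ones. Those four subsets together are your main analysis. Why isn't the random draw enough? It largely erases the rat's torus while favoring the twin's, and choosing by activity does the opposite. We think busy moments in the brain are crests of shared rhythms, when the pattern is most dependable. Busy moments in the twin are just lucky spikes, and turning up its firing rates won't close the gap.

Next, give a second twin a rhythm. Add cosines at the recorded spectral peaks, usually near 4 and 8 Hz, rectify, scale to a mean of one, and multiply all rates by that signal. Sampled both ways, this control should behave like the rat.

Send all six subsets through the same pipeline, and see how clearly two loops and one cavity stand out together. Repeat the simulations and draws about 20 times. If the winner changes with the rule, that is your finding. The evidence on how much it changes is thin, so measure that yourselves.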